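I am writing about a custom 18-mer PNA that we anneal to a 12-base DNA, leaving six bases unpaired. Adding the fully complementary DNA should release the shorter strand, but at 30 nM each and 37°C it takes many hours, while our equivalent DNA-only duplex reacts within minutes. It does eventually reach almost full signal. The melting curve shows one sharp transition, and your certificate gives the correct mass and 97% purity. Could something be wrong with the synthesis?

A synthesis fault is unlikely. The correct mass, high purity, sharp melt and nearly complete reaction all suggest sound material with slow kinetics.

The likeliest reason is the six-base toehold. That is enough for full speed with DNA alone, but displacement from PNA is much slower, probably because strong PNA–DNA pairs must be broken, and keeps gaining speed out to at least ten bases. The unpaired PNA bases may also fold or stick to a nearby dye, hiding the toehold. Excess free PNA can consume your incoming strand too, so anneal with a slight excess of the 12-mer.

Try 300 nM incoming DNA, with a control lacking target, which should be at least tenfold faster. Warming may not help, since it weakens toehold binding. The cheapest redesign is to shorten the DNA to ten or eight bases, leaving eight or ten unpaired. Choose the longer toehold if that duplex remains stable at 37°C. The gain depends on sequence, so run a time course, expecting tens of minutes or more at 30 nM. Use low-binding tubes, since PNA adsorbs readily.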